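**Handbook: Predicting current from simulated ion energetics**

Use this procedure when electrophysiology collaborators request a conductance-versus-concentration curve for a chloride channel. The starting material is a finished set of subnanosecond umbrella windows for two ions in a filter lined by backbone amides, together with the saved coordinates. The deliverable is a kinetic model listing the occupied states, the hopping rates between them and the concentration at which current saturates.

The natural first move is to read states and barriers from one pooled WHAM surface. However, a slowly rotating side chain can alter its coordinating amide without touching chloride. Pooling can then delete a state from the model, and a barrier error of 1.4 kcal/mol changes a rate about tenfold.

1. Review the filter residues' torsions window by window, because ion histograms conceal rare flips. Frequent flipping needs no correction.
2. Recompute the surface with each slow rotamer restrained in turn, so that each Wₛ describes one conformation. Remove the restraint's within-basin bias.
3. Obtain torsional profiles at every fixed occupancy, since binding shifts the populations. Check that each rotamer is favored by the occupancies it stabilizes.
4. Align the surfaces, whose zeros are arbitrary, using Gₛ(z) = Wₛ(z) − Wₛ(z₀) − kT ln pₛ. Here pₛ is the rotamer's population with ions at reference positions z₀. This standard relation is little tested here, so check it with a second z₀.
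5. Take states and hopping barriers from each Gₛ, and connect rotamers through their torsional barriers. A single averaged surface would assume that flips outpace hops.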